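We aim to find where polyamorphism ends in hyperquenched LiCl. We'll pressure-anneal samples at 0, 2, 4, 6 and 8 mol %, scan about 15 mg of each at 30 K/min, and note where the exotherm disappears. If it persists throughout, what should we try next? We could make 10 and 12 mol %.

Waiting for a signal to vanish works only if nothing else takes over producing it. Densified glasses can also release heat by relaxing as they soften. Salt-rich LiCl probably does so at almost water's transition temperature, so you could cross the boundary unawares and set it much too high.

Make the 12 mol % as a reference, then revisit your series, looking for loss of the dense glass's separate glass transition near 120 K. Stop each scan just past the exotherm, anneal for 30 minutes at 128 K, cool and rescan. Two distinct transitions support polyamorphism. One large, reference-like step near 140 K indicates relaxation, but only if both scans share it.

The changeover may lie between 4.3 and 5.8 mol %, though other labs and preparations give about 10. Bracket your own, then check the samples on either side by diffraction every 2 K, where a jump should give way to drift.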